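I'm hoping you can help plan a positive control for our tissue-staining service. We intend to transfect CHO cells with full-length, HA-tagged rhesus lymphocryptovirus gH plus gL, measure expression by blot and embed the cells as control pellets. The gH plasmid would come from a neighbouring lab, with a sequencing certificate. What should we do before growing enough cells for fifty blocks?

Find out which gH that plasmid encodes. A certificate shows agreement with a design, and there are two sequences it could have been designed from. RefSeq NC_006146.1 has a short, in-frame alteration near residue 614 compared with PX501811, an infectious clone of the same strain. The RefSeq protein is reported to be made very poorly from mammalian constructs. How widely that holds across cell lines remains unresolved, so use PX501811 as your starting point and check it in CHO.

1. Ask for the actual insert sequence, translate it and align it with PX501811 gH.
2. Examine the individual residues around 614. If they match, this discrepancy is ruled out and you can go straight to a pilot.
3. If they follow RefSeq, the first thing to try is converting just that stretch to the PX501811 version.
4. Transfect the edited and original plasmids in parallel, holding vector, HA tag and gL supply constant. Include untransfected cells, then blot and stain a trial pellet.

Make the fifty blocks once the PX501811-matching construct gives clear staining.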